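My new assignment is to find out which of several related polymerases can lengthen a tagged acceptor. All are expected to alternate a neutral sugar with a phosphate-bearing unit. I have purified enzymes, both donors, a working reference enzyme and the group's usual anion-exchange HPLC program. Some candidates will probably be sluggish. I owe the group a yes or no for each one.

My instinct is to look for later peaks, since every repeat adds charge. But a neutral sugar can cut retention by about as much as the charged unit adds. Galactose and glycerol-phosphate can offset each other for at least five repeats, which would turn my sluggish candidates into false negatives. That is established for only one polymer family and column type, so I will test known short products on our column and confirm that a gel separates them from acceptor.

The verdicts will come from 25% PAGE. I will start at 25–50 nM enzyme, 50–250 µM acceptor and 5 mM per donor, then quench and dilute with an equal volume of 2 M sucrose. Alongside go plain acceptor, the reference reaction, single-donor reactions, and reactions lacking enzyme or acceptor. After imaging any fluorescence, I will stain with Alcian blue and silver.

A yes requires a ladder or smear that depends on acceptor and differs from the starting and single-transfer bands. I will save HPLC for checking one transfer or finding long polymer after overnight incubation.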